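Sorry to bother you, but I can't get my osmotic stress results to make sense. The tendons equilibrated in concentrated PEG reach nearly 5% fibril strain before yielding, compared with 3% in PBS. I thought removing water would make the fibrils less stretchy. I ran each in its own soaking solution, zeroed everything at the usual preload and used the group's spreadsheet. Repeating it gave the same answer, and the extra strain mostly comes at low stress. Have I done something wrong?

Probably not. Removing water with PEG makes collagen contract along its length, so at the usual preload your fibrils probably start with a shorter D-period. Pulling first recovers that shortening, and the spreadsheet counts it as strain. That fits the extra strain appearing at low stress, and the fibrils can still be stiffer at higher loads.

You can check with the data you have. Compare absolute D at preload and at yield in both solutions, then plot stress against D in nanometres. For example, 67 to 69 nm is 3%, while 65.8 to 69 nm is nearly 5%. If the PEG samples start lower and yield at a similar spacing, you have your explanation. Confirm too that the spreadsheet uses each specimen's measured starting D.

If the starting spacings match, look at how the force was zeroed. PEG changes buoyancy and drag on the grips, so tare with the sample slack and immersed, and run the ramp once without a sample. If that background is negligible, the extra extension is probably real, perhaps because reduced sliding transfers more strain to the fibrils.

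Report starting D, yield D and strain together, and compare stiffness using the slope beyond the low-stress region. Use cross-sections measured in each solution, since PEG also makes tendons thinner.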